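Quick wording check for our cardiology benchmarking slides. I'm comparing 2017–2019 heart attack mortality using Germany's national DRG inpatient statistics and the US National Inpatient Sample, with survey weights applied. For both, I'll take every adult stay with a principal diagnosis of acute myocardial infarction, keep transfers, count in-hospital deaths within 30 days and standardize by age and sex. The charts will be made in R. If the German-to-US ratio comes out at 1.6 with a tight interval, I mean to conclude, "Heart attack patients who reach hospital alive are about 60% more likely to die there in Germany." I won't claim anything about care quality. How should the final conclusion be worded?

The proposed sentence describes everyone who reaches hospital alive, so the test is whether such a person enters both datasets on equal terms. Consider a patient who arrives in cardiogenic shock and dies in the emergency department an hour later. In the US, that patient often has never been admitted and is absent from the National Inpatient Sample. In Germany, the same resuscitation is commonly billed as an inpatient case and can count as an infarction death. Because these patients add heavily to deaths and barely to admissions, the difference could inflate the ratio materially. These files cannot establish by how much.

Once admitted, the patient may be transferred. Keeping transfers sounds inclusive, but one person then generates two stays, the first ending in survival. That lowers mortality per stay in both countries, to a degree that depends on their transfer and billing practices. It need not explain the German excess, and may even mask some, but it means the denominator is not patients.

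Discharge ends observation. US stays are generally shorter, so a death on day six is more likely to occur at home or in a nursing facility and go uncounted. The 30-day cap does not equalize follow-up. Your word "there" partly covers this, although an audience will probably still hear a survival comparison.

Survey weighting and age and sex standardization are appropriate, but neither restores missing patients, and a tight interval addresses only sampling error. Declining to discuss care quality does not repair the population claim either. I am confident that the sentence overreaches, whatever the true difference proves to be.

Write: "In 2017–2019, age- and sex-standardized in-hospital mortality within 30 days per recorded inpatient stay for heart attack was about 60% higher in Germany than in the US. This is not a comparison of risk among all patients reaching hospital: US data omit emergency department deaths before admission, which German data often include, and transfer and discharge practices differ."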